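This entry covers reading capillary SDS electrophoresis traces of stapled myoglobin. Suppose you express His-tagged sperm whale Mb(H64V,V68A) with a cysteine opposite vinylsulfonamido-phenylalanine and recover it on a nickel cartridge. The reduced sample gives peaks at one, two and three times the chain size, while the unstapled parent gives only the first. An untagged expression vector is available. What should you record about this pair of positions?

Record the pair as undecided. Stapled myoglobin can form dimers and oligomers when His-tagged and nickel-purified, even at a good site. The evidence is thin and the reason unknown, so check with a second preparation.

1. Express the design without its tag, since myoglobin purifies easily that way.
2. Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, so that the protein binds SP Sepharose. Elute with a linear gradient to 500 mM NaCl over 60 minutes at 1 mL/min.
3. Concentrate on a 10 kDa filter, hold overnight near pH 8.5, and exchange into 50 mM potassium phosphate, pH 7.0. Save an unincubated portion, because the hold might either close staples or encourage dimers.
4. Repeat the trace. This route yields mostly monomer, although some constructs keep about a quarter dimer.
5. Measure the mass after iodoacetamide treatment. This staple changes no mass, but an open cysteine gains 57 Da.

If oligomers remain, collect the monomer by gel filtration. Judge the positions on the stability and activity of fully stapled monomer.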